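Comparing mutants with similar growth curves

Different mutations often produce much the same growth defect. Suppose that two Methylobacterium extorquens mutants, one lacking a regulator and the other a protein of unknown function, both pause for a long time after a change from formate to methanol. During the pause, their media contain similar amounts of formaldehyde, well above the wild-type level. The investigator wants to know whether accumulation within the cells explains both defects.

Each mutant needs its own measurement of cellular formaldehyde, paired with a test of survival. Matching supernatants can conceal different conditions: one strain may be overflowing, while another lets carbon escape and keeps a normal pool.

Set up the mutants and wild type in identical medium at an OD600 of roughly 0.2, which gives usable pellets even without growth. Throughout the pause, count colonies and harvest 5 mL at two- to three-hour intervals. Drain the pellets completely, since leftover medium inflates the result. Break the cells by bead-beating in a measured volume of buffer. Incubate 50 µL of cleared extract with 50 µL of 34 mM alkaline Purpald for 20 minutes, develop with 33 mM sodium periodate, and compare absorbance at 550 nm with standards. Dividing the total formaldehyde extracted by the total volume of cells gives the internal concentration.

Toxicity is plausible where this value climbs above wild type and cells die. Where neither happens, high external formaldehyde and formate favor carbon loss. Few mutants have been characterized this way, so rely on the accompanying wild type for comparison and treat either explanation as tentative.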